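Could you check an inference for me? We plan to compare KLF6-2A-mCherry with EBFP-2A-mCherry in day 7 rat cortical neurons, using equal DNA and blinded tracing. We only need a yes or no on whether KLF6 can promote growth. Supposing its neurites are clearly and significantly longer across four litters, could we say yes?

Your test protein is coupled to its reporter, and coupling can sap one protein's activity even when a relative copes. For unknown reasons, this design can erase most of KLF6's effect, though VP16-KLF7 works in it. Anyone measuring the full effect, or interpreting a negative, needs untagged KLF6 with a separate reporter plasmid, mixed four to one.

To mislead you, however, the loss would have to hide the effect, and you are supposing that it shows clearly. Reduced activity cannot create a gain over a control carrying the same reporter, and you are making no claim about size. If that is the result, say yes, but these plasmids could not give you a trustworthy no, so untagged KLF6 is the safer choice while you are still planning.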